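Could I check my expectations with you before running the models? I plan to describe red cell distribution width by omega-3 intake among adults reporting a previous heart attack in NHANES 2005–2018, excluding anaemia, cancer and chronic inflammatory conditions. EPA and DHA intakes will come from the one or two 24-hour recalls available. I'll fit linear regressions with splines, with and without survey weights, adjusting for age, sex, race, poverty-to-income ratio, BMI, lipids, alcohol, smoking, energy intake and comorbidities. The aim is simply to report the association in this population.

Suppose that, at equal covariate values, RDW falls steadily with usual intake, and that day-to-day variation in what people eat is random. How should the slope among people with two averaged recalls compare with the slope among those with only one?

Both slopes should be negative, and the one for people with two averaged recalls should be steeper, though both will understate the slope for usual intake.

A single day is a noisy guide to EPA and DHA because most people eat fish only occasionally. Random error in the exposure flattens a regression slope, and averaging two independent days halves that error variance. If, as a rough illustration, the within-person variance is four times the between-person variance after adjustment, one recall recovers about a fifth of the underlying slope and two recover about a third. That makes the two-recall slope about 1.7 times as steep. Under this simple model the ratio approaches two as the noise increases, but cannot exceed it.

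I do wonder whether your covariates fully capture affluence and diet quality, since better-off people may eat more fish and have lower RDW for other reasons. That would matter if you were claiming that omega-3 lowers RDW. But you are describing an association, and any such contribution is already part of the usual-intake slope that both groups are estimating. It would have to differ substantially between the recall groups to upset the comparison, and nothing here suggests that.

So I would run the models as planned. The one-recall group will be much smaller, with a wide confidence interval, so expect a flatter slope there without counting on a statistically significant difference.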